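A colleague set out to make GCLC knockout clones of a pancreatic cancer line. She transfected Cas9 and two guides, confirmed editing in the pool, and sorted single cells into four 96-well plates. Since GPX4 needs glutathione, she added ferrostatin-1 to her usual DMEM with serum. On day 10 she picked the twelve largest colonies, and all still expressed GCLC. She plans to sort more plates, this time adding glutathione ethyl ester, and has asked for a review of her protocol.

Change the medium before sorting again. Pancreatic cancer cells lacking GCLC die largely by apoptosis, with little lipid peroxidation, perhaps because GPX4 can use other thiols. Vitamin E and N-acetylcysteine do not save them, and ferrostatin-1, although untested, is unlikely to suffice. The ethyl ester and γ-glutamylcysteine can both fail to restore intracellular glutathione, so neither is a proven cloning supplement.

She should proceed as follows.

1. Use 3 mM plain reduced glutathione together with 100 µM β-mercaptoethanol. For 100 mL of medium, freshly dissolve 92 mg of glutathione in water, and add it with 182 µL of 55 mM β-mercaptoethanol. Both matter, because glutathione alone looks adequate for four days yet yields almost no colonies.
2. Keep both present during sorting, expansion and routine culture. Starting at transfection and refreshing every two to three days are reasonable but untested precautions. A thriving pool proves little, since wild-type neighbors partly support knockouts.
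3. Retain small, late colonies. Knockouts lag even when supplemented, so picking the largest favors cells that kept GCLC.
4. Verify clones by sequencing and immunoblotting. Intracellular glutathione should remain depleted even in this medium.
5. Test any alternative medium against the combination by seeding 1,000–3,000 knockout cells per 60 mm dish and counting colonies on days 10 and 17.

Other labs report mixed results, so she should check how her own line dies. After withdrawing the supplements, she should follow viability and BODIPY C11 oxidation for 96 hours with no addition, the combination, 10 µM vitamin E or 20 µM Q-VD-OPh, alongside a ferroptosis-positive control. She can expect full rescue from the combination, partial rescue from Q-VD-OPh and none from vitamin E. If lipid peroxides rise and vitamin E rescues, she should add ferroptosis protection.

These doses are not established optima, and whether β-mercaptoethanol alone would suffice is unknown.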